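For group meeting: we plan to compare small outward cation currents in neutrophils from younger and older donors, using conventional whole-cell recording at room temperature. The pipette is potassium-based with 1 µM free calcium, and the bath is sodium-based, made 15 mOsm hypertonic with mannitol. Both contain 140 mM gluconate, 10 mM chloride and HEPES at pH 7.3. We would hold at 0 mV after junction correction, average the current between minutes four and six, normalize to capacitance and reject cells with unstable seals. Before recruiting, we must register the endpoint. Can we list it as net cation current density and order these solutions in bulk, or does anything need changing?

The label holds only if nothing besides cations carries appreciable current at 0 mV. Neutrophils have swelling-activated and calcium-activated anion conductances, and gluconate is not perfectly impermeant, so substitution alone would not reassure me. Here, though, both gluconate and chloride are symmetrical. Each reverses at 0 mV, so neither should contribute at the corrected holding potential, even if older donors have more anion channels. The mildly hypertonic bath further discourages swelling.

Proton channels are prominent in these cells, but equal pH puts their reversal near zero too, and they should be mostly closed there. The NADPH oxidase is a more interesting possibility, because its electron current flows at 0 mV and its activity could vary with donor age. However, conventional whole-cell recording dialyses such a small cell quickly. With no NADPH supplied and no added stimulant beyond pipette calcium, I expect little to remain by minutes four to six.

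Gluconate binds calcium, but the pipette is specified by free concentration, which I take to include that binding, and both groups receive the same solutions. Seal leak should reverse near zero, and unstable seals are excluded. Calcium could drive granule fusion and increase capacitance, but current per unit of measured membrane remains a legitimate density.

What retains a driving force is potassium moving outward and sodium, with any bath calcium, moving inward. Their sum is what net cation current means. Nonselective channels will contribute little near their reversal potential, so I expect mainly potassium current, but the proposed name claims no particular channel.

I am fairly sure the design supports the endpoint as worded. I would register net cation current density at 0 mV, averaged over minutes four to six, and order the solutions unchanged.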